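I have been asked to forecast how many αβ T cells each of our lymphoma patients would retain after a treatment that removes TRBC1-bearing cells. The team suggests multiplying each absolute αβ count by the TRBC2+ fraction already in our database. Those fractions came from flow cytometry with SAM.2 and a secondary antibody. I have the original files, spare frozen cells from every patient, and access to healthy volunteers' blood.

My forecast will inherit any error in that fraction, so the reagent comes first. Anti-TRBC2 antibodies are not equivalent. SAM.2 can leave real positives among the negatives, sometimes a third or more, which would make me predict too few survivors. The loss varies by person, ruling out a fixed correction. Dividing by the sum of TRBC1 and TRBC2 single positives would not restore the missing cells either.

Could I just count everything lacking TRBC1? That is unsafe here. A tumor may display neither chain, and I would be counting it as preserved TRBC2 cells. Even patients without T cell cancer can show false dim subsets with TRBC1 alone. I need both chains stained well in one tube.

1. I will combine anti-TRBC2 with directly conjugated JOVI.1 for TRBC1, plus CD3, TCRγδ and a viability dye. Experience differs among labs, so I will try our SAM.2 beside JX1.1 or KFNM and choose on separation.
2. I will confirm that nothing in the mix weakens JOVI.1 and that any secondary binds only its intended primary.
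3. I will gate live, single CD3+TCRγδ− lymphocytes.
4. In several healthy volunteers, I will require two distinct clusters, about 1–2% double positives and no more than about 3% double negatives. The TRBC2+ and TRBC1-negative percentages should agree within a few points.
5. I will restain the patients with the passing panel and divide TRBC2+ cells by all αβ T cells, keeping double negatives in the denominator. Populations lacking both chains or surface CD3 will go for pathology review.
6. I will multiply the absolute αβ count by the TRBC2+TRBC1− fraction, since double positives would also be targeted.

If no reagent passes, I can infer TRBC2 from the TRBC1-negative fraction only for volunteers whose resting cells give two clean peaks. The patient forecasts will have to wait.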